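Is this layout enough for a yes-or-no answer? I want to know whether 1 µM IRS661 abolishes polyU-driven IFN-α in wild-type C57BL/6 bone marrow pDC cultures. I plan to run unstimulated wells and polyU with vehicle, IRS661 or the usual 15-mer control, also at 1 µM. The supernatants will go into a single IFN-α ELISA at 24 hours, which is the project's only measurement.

Yes, that layout answers your question. The 15-mer causes trouble when people use it as a baseline for IL-6 or expect it to be silent without agonist. In these cultures it induces IL-6 and some IFN-α alone, and it adds to the IL-6 produced in response to polyU. Dose matters too, because at 5 µM it lowers polyU-driven IFN-α.

You are measuring only agonist-driven IFN-α, and you are working at 1 µM. The 15-mer has little effect on that response at that concentration, so it is a reasonable control here and you have no need to order another.

Keep the polyU dose and any transfection reagent equal across the stimulated wells, repeat with independent marrow preparations, and dilute the supernatants into the range of the standard curve. Then compare the IRS661 wells with the 15-mer wells and the unstimulated background. If IFN-α remains high with the 15-mer and falls to background with IRS661, conclude that IRS661 abolishes the response within the sensitivity of your ELISA. Go ahead as planned.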